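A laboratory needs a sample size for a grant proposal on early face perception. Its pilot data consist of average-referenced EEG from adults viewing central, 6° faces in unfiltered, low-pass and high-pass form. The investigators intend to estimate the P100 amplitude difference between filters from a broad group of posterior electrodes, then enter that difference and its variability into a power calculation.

Scalp voltages add. Write the early signal as V = P − N, where P is the positive response and N is the magnitude of an overlapping negativity evoked by fine detail. On this likely account, high-pass faces make V negative wherever N exceeds P, which can include O1, Oz and O2.

Let those three sites each read −a, while PO7 and PO8 read +b. Their pooled value is (2b − 3a)/5, which is below b. The other conditions escape this cancellation, so the amplitude difference can be inflated and the proposed sample too small.

Now collapse conditions at one occipital site, with the other two reading +c. The mean, (2c − a)/3, stays positive whenever 2c exceeds a, hiding the reversal.

It follows that all conditions should be measured at PO7 and PO8, after verifying positive polarity in each separately. Plot the occipital sites too, since findings conflict and the bias has no established size.

Nothing here fixes the amplitude or latency order, and both vary between laboratories. Therefore, extend a common 60 to 140 ms window until it encloses every peak, and calculate power from each participant's highest local maxima preceding the N170.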